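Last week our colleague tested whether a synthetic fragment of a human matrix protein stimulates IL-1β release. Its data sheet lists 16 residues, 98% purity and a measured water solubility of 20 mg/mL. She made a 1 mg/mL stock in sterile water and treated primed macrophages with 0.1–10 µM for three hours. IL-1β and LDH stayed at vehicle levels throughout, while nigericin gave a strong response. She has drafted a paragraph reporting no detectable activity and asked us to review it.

Her preparation is appropriate, and her reading stands. Aqueous stocks cause trouble when a hydrophobic peptide, such as candidalysin, stays largely in micrometre-sized particles. The cells then receive less dissolved material than the label implies, and the particles they swallow may trigger NLRP3. Such a peptide should go into neat DMSO first and be inspected for particles before anyone interprets the response. Findings on that effect differ between laboratories, so anyone using such a peptide should check their own dilutions under a microscope.

Here, the measured solubility is twenty times the stock concentration. This fragment demonstrably dissolves in water, so there is no reason to think undissolved material is hiding a response. Changing solvent would only add another variable.

She should proceed with the ordinary analysis, plotting IL-1β and LDH against concentration beside the water control and showing the variation between independent experiments. The nigericin response establishes that the cells could release IL-1β. She can report that the fragment caused no detectable release or cytotoxicity at up to 10 µM over three hours in these cells.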